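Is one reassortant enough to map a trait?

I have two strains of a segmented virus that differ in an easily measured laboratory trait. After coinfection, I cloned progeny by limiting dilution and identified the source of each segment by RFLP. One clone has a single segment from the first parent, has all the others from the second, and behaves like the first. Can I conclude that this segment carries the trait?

The pairing of limiting dilution with RFLP is what stands out here. The first does not guarantee a single founding particle, and the second can lose another version of a segment through uneven amplification or a faint band. The missed version can be plentiful enough to see in an ordinary Sanger trace. Reassortants also often carry amino acid changes that digests cannot see.

Take the exact passage you assayed and sequence every segment, with your lab's parental stocks for comparison. Wherever the parents differ, inspect the raw signal. Two alleles recurring along a segment indicate a mixed stock. Write down any departures from the parental sequences too.

Then plaque-purify again and measure both genotype and trait in several descendants. Because these share their founder's mutations, add isolates from separate crosses and the opposite segment swap. Draw your conclusion when the trait stays with the segment throughout.

Evidence on how often such stocks are mixed, and how often that changes a phenotype, is thin. These checks will tell you about yours.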